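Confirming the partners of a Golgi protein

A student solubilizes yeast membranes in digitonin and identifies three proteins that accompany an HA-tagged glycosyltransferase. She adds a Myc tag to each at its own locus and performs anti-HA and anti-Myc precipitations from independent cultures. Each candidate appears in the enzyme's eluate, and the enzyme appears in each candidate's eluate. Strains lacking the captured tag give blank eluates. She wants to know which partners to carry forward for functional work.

She should carry all three forward, on the ordinary evidence of reciprocal co-immunoprecipitation.

That standard causes trouble when it is used to reject a protein. Genuine subunits of a membrane complex can precipitate in only one direction, so a blank reverse experiment is uninformative. Such cases are decided mainly by co-migration on native gels, with untagged cells to expose any large band produced by anti-HA alone. Because detergent can remove a single subunit, a missing native band then calls for less detergent before any retagging or demotion. Here every pair works both ways. No candidate stands to be wrongly discarded, and the usual analysis can proceed.

1. Confirm that both tagged proteins appear at their expected sizes in the input, loading about 1% of the extract.

2. Verify each capture with 3–10% of the eluate, and use the remainder to detect the partner.

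3. Compare each partner band with the control lacking the captured tag, at the same exposure. The control's input should contain a similar amount of partner, so that its blank eluate is meaningful.

4. Check that the independent cultures agree in both directions.

5. Report the three proteins as specific, reciprocally confirmed partners, show the controls, and begin the functional experiments.

The customary limits apply. Co-precipitation does not establish direct contact, and a tightly bound client can behave like a subunit. Laboratories also have mixed experience of how well membrane interactions survive extraction and capture, so check recovery again whenever you change the tag or detergent. None of this requires the student to delay her next experiment.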